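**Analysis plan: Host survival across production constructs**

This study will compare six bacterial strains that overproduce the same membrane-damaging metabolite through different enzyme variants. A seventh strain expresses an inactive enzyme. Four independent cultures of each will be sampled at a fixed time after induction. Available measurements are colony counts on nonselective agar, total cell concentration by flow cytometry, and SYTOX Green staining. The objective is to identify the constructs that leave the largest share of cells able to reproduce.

The conventional analysis compares all plates after one night, but that confounds how many cells survive with how soon they resume growth. Under product stress, colonies may emerge over some five days, on a schedule that varies by construct. A much more viable strain could therefore rank lower, and replication would not remove the bias.

**Data collection.** We will retain several dilutions per culture. Colonies will be marked after overnight incubation at 37°C. Plates will then be kept at room temperature, protected against moisture loss, and inspected daily for no fewer than five days.

**Endpoint.** A strain's plateau is defined by two consecutive daily inspections without a new colony. No ranking will be made until every strain meets this criterion. Because the five-day expectation has little evidence behind it, observation will be extended as needed, and the endpoint will be redetermined for any added construct or sampling time.

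**Primary outcome.** Plates bearing approximately 30–300 colonies at the endpoint will be used as follows:

Culturable fraction = final colonies / (mL plated × dilution fraction × total cells/mL).

Strains will be compared on this value, with the independent culture as the unit of replication.

**Secondary outcomes.** Time to plateau will be presented separately and will not be used to infer survival, since slow recovery can accompany either high or low viability. The membrane-intact fraction will also be given. It cannot substitute for plating, because cells that exclude dye may never form colonies.

**Quality checks.** The inactive-enzyme strain should yield nearly one CFU per cell. Uninoculated plates will be held for the full period to expose contamination.

**Assessment of early readings.** We will compute the overnight-to-final count ratio for each strain. Overnight comparisons will be accepted in follow-up work under these conditions only if the ratios are similar.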